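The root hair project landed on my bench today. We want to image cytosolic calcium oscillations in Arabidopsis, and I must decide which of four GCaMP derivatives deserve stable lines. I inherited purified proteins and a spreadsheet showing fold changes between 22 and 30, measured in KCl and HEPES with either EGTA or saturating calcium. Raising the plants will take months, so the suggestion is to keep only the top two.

These numbers describe sensors without magnesium, and root hair cytosol contains it. By binding calmodulin, millimolar Mg²⁺ can make the calcium-free state several times brighter while the ceiling stays put. Even one substitution can change how much, so my lowest scorer might be the best in a plant.

I will keep all four and read equal protein concentrations with zero and saturating calcium, each with and without 1 mM free Mg²⁺, allowing for chelation and matching cytosolic pH. My ranking will use R = Fsaturated/Fcalcium-free with magnesium, checked at 0.5 and 2 mM as well.

Titrations with magnesium will give me Kd and the Hill coefficient n. At resting calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1. I will treat that as a relative guide and also check saturated brightness.

The supporting evidence is narrow and may not carry over to plants, so I will compare the finalists in root hairs, using both ionomycin and natural oscillations.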